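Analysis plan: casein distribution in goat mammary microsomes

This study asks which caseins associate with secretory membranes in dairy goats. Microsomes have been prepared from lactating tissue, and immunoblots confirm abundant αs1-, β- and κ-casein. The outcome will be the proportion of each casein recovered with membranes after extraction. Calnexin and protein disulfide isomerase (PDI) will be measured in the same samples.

Casein-rich organelles retain some soluble contents after carbonate treatment at pH 11.2, even when saponin, DTT and 1 M KCl are included. Because this residue partly floats, it inflates both pellet and gradient estimates. Our primary measurement will therefore use permeabilisation under micelle-dissociating conditions.

Each 100 µg sample will spend 30 minutes at 4°C in 250 µl of 25 mM HEPES-KOH pH 7.4 containing 0.1% saponin, 20 mM EDTA, 150 mM NaCl, 5 mM DTT, 0.3% Tween 20 and protease inhibitors. Membranes will be pelleted (110,000 g, one hour), washed and floated from 60% sucrose under 40% and 10% layers (35,000 g, 15 hours). For each casein, we will divide the floating signal by the total recovered, including the supernatant.

Support for this buffer is qualitative and comes from rat, so we will first validate it in goat against unpermeabilised aliquots. Calnexin must float and essentially all PDI must enter the supernatant. Samples retaining PDI will be classed as incompletely extracted. Release of a casein will not be taken to exclude weak binding in vivo.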